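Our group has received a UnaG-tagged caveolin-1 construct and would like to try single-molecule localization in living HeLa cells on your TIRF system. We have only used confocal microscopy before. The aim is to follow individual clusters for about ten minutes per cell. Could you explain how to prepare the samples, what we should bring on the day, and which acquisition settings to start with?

Plan on imaging with an oxygen scavenger plus bilirubin. Removing oxygen slows UnaG's off-switching, giving more photons per blink, and the mix helps protect cells from intense 488 nm light.

Seed HeLa on #1.5 glass-bottom dishes two days ahead, aiming for 60% confluence. Transfect the next day with about 100 to 250 ng per 35 mm dish, as excess caveolin-1 forms artificial aggregates. Check expression on your confocal first, with bilirubin added, because UnaG needs it to fluoresce.

Bring four to six dishes, an untransfected control, a formaldehyde-fixed dish for setup, and a data drive. You'll also need foil-wrapped 1 mM bilirubin in DMSO and serum-free, phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8 to counter acidification. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 to 1 µM bilirubin. Use a generous volume and restore growth medium afterwards.

We would start with dim cells at 37 °C, using TIRF, focus lock, roughly 300 W/cm² at 488 nm and 20 ms frames, lengthening towards 150 ms for precision if clusters stay still. Try 500 frames once a minute, then continuous recording if cells tolerate it. No 405 nm light is needed, since fresh bilirubin restores fluorescence. Lower the bilirubin if spots overlap.

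Protection may differ in HeLa under TIRF, so compare movement and viability in illuminated and unilluminated cells over several hours, and check cluster mobility at low power without scavenger. Moving caveolae will blur within a burst, and if you mainly need positions and lifetimes, low-power TIRF at one frame per second is the better choice.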